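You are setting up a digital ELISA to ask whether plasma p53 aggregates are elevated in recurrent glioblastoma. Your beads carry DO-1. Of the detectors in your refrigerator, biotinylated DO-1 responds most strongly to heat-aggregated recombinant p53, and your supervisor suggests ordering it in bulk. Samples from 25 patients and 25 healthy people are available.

**What should you expect from healthy samples with this detector?**

Expect high readings that overlap the patients' values, probably because native p53 dimers and tetramers also bind DO-1 twice.

**Which alternative should you try?**

Pair the DO-1 beads with PAb240. Its epitope is concealed in folded p53, although unfolded monomers can register alongside aggregates.

**What should determine the order?**

Try each detector on ten or more patients and equally many identically collected controls. Buy the one giving clear separation and near-blank controls. Recombinant material misleads because it omits normal plasma background.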